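A vaccine researcher would naturally assume that stored rabbit antibodies make a fair comparator if assayed beside new ones. Yet an identical vaccine can yield antibodies of different potency in different cohorts, for unknown reasons, creating or hiding a vaccine difference. Scatter within a group omits whatever all its members share.

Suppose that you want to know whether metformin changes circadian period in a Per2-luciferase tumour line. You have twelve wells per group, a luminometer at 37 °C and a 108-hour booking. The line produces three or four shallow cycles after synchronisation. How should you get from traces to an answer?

Any one estimator would be shared by every well, leaving its bias outside the error bars.

| Vaccines | Clocks |
|---|---|
| Rabbits | Wells |
| One cohort | One period estimator |
| Cohort shift credited to the vaccine | Marker shift credited to clock speed |

Only the logic matches. The immunologist needs concurrent animals, whereas you need further analyses of the same traces. In weak rhythms, estimators can give significant effects of opposite sign, probably because cycle shape changes. Metformin could thus be wrongly said to speed or slow the clock.

Remove spikes and the first 12 hours, subtract a centred 24-hour moving average, and smooth over three hours. Across hours 24 to 96, estimate period separately by damped cosine fit, peaks, troughs, rising crossings and falling crossings. Test each with 10,000 label permutations and Bonferroni correction. State a direction if they agree, and call the effect unresolved if significant results conflict.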